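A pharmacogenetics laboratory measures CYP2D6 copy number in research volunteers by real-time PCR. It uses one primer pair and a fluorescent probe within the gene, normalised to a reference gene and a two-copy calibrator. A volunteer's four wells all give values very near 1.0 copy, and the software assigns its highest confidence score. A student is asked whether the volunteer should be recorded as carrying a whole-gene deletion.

**1. Would repeating the run settle the question?**

Most people would try that first, but it only tests precision. A variant at a primer site can prevent one copy from amplifying, so a person with two copies reads as one on every plate. The confidence score cannot detect this, because the signal looks just like that of a real deletion.

**2. Which measurement would help?**

Test about three separate sites in CYP2D6, using gene-specific assays with non-overlapping binding sites and different references, or use multiplex ligation-dependent probe amplification. Compare the counts site by site without averaging. One copy throughout supports a deletion. Two copies everywhere except the original site suggests dropout or a local rearrangement. To distinguish these, amplify from outside that site, sequence separate clones, and check whether a variant clone fails in the original assay while a normal clone works.

**3. What can the student record today?**

The record should read "One copy detected by a single assay; two not excluded." Neither declaring a deletion nor changing the count to two is justified yet.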